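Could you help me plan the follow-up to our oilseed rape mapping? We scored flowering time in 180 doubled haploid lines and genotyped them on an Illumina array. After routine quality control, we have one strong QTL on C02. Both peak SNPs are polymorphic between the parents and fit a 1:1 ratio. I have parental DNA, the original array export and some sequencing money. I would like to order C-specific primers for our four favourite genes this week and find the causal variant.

Hold that order until you know that both parents carry this stretch of C02. Your peak SNPs cannot establish it. If an A-subgenome duplicate has replaced it in one parent, those probes could be calling the A sequence as the other allele. You would get the same ratio and a correctly placed QTL, followed by ambiguous empty PCR lanes. Support for that probe behaviour is narrow and indirect, so let your own material decide.

Start with the original export, because quality control will have removed the best evidence. Arrange every marker by coordinate. Do neighbours drop out together in one parent and the same ninety or so lines? A couple of good SNPs among them does not rule out a loss. Code any such block as present or absent and compare flowering times. Scattered failures point more towards poor DNA or probe mismatches.

Next, order primers matching both A and C, on either side of bases that differ between them. Both parents should give a band. Sanger sequence it, reading mixed diagnostic peaks as two homoeologues and pure A peaks as probable loss of C.

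Then spend the sequencing money on roughly 10× long reads. Map them without secondary alignments to a contiguous assembly, ideally from the parent retaining C. Calculate regional depth over chromosome-average depth. Expect C near zero if it is lost, with A near two for replacement or one for plain deletion. Normal depths and normal neighbouring calls would clear your original plan.

For a replacement, pinpoint where border reads switch subgenome by breaking them into 15-mers and keeping only subgenome-specific ones. Verify both junctions by PCR and sequencing, and adopt one for genotyping after testing known heterozygotes.

Finally, widen your shortlist to every gene removed, doubled or broken. Search the DNA directly for homoeologues the annotation missed. Examine each copy's sequence and expression separately, as summed expression might even increase. Only functional tests will single out the cause.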